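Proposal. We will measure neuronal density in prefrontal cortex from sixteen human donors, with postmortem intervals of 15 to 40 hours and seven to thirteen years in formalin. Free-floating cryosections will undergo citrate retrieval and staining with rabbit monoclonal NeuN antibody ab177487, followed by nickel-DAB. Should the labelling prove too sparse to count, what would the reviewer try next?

Review. Your measurement uses a single epitope in heavily modified material. When an epitope is inaccessible, the protein seems missing, although another probe may find it. Huntingtin aggregates that one antibody merely outlines can be filled by another, probably because their sites are unequally available inside.

Your sections may resemble those dark centres, perhaps through cross-linking, and you could undercount neurons or discard sound tissue.

I would change the antibody first, choosing on performance in old tissue regardless of clonality. Yours can fail from five years of fixation, while mouse ab104224 can last to twenty. This may not hold everywhere, as laboratories' findings differ, so compare them on your seven-year and thirteen-year blocks. Keep the retrieval, and apply ab104224 at 1:5,000 for eighteen hours at room temperature. Confirm neurons with cresyl violet, and adjust for fixation years, since some fading persists.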